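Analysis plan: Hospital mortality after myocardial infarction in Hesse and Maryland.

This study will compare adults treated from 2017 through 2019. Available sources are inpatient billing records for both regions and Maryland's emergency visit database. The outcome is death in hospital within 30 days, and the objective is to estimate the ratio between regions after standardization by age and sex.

Maryland may bill deaths soon after arrival as outpatient visits, while Hesse normally counts them as inpatient stays. Dividing inpatient deaths, D, by cases, N, could thus disadvantage Hesse for its completeness.

The primary analysis will use D/N for Hesse and (D + E)/(N + E) for Maryland, where E counts unadmitted emergency deaths with first-listed infarction. As a check, we will instead remove all stays admitted and discharged on one date, fatal or otherwise, from both regions' inpatient counts. Both aligned ratios will accompany the conventional ratio.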